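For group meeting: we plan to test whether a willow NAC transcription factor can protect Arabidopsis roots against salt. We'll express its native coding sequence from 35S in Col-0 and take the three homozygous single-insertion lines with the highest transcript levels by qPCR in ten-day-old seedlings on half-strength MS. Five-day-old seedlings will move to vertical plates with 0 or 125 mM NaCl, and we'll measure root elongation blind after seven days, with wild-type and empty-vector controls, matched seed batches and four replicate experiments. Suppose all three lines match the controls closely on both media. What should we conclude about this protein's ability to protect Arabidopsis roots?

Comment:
We would be tempted to say the protein doesn't protect roots, so let's see how far the evidence would carry us. Could the plates hide a benefit? At 125 mM NaCl, Col-0 roots are usually slowed substantially but keep growing, which leaves room for improvement, and transfer at five days removes germination effects. Could insertion sites mislead us? Three independent lines with matched seed and empty-vector controls make that unlikely. Our qPCR pools shoots and roots, but 35S generally works well in both.

The harder step is getting from abundant RNA to active factor in root nuclei. We rank lines by transcript, and NACs have particular ways of making that ranking uninformative. One branch carries a miR164 site within the coding sequence, and this microRNA is conserved enough for Arabidopsis to recognise a willow message. Our native sequence would retain the site. Translation could be repressed, and primers that don't span it could also count cleaved fragments. The highest of our lines might still make very little protein.

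Another branch carries a C-terminal membrane anchor and stays outside the nucleus until released. For those proteins, making more precursor need not increase activity, because processing sets the limit. Salt might trigger release in Arabidopsis, but we can't assume it does for a willow protein. We haven't established whether ours belongs to either branch, so both remain risks. Either would affect all three lines alike, and their agreement would offer no reassurance.

We would conclude, confidently, that this native construct did not improve root elongation at this salt dose, and leave the protein's ability unresolved. Before transforming, we should inspect the sequence for the microRNA site and the anchor, adding a synonymously altered or anchorless version if one turns up. Before making any broader negative claim, we should show that the protein accumulates in root nuclei under salt. With that evidence, the same flat result would count reasonably strongly against protection in this assay.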